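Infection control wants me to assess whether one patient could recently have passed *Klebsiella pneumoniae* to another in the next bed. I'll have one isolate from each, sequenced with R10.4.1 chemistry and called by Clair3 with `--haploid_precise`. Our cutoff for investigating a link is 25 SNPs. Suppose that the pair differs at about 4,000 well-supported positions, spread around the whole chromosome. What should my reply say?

I should think about whether anything missing from the files could change the answer. In ST323 reads of this kind, Clair3 treats some real SNPs as heterozygous, and the haploid option leaves them out without telling me. If this pair stood at 20 or 30 SNPs, that could decide the case. I'd then check absent sites with another caller, make sure our mapping had been validated for the species, and consult polished assemblies, since neither approach is reliably the better one.

Here, though, I'd have about 4,000 differences backed by reads, which is 160 times the cutoff. A dropped SNP can hide a difference, or create an apparent one if it is shared and lost from only one isolate. Either way, a few dozen such sites would leave the distance in the thousands. The differences also run around the whole chromosome, so one recombined block cannot account for them.

Further calling would not alter the conclusion. I'll reply that these two isolates are not linked by recent transmission.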